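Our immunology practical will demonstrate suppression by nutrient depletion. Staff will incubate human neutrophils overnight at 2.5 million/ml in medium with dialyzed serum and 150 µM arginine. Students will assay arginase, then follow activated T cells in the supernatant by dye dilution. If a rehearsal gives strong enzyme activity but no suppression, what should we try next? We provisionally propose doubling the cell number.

Doubling the cells assumes that the preparation is too weak, when it may be too young. Where one source supplies an immediate push and a gradually developing brake, enlarging the source can just strengthen the push.

Overnight, neutrophil arginase has not removed enough arginine to halt T cells, and a small stimulant has been present since the first minutes. More neutrophils should give more division, leaving students to conclude that depletion doesn't work.

Change the duration instead. These supernatants can stimulate through 24 hours, however active their enzyme, and become suppressive after about 48 to 72. Start three days before class at the existing density, and confirm in rehearsal that arginine has fallen and division stops. Keep an overnight sample alongside, so that students can compare both directions against activated cells in fresh medium.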